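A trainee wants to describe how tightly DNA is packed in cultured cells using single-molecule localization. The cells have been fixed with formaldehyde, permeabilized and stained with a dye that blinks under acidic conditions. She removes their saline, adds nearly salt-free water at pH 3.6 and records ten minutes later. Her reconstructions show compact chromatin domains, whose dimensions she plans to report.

Question 1. Would her nuclei have swollen, held steady or shrunk?

They probably shrank, despite fixation and osmotic expectations. Sudden acidification can cost roughly 40% of the volume, exaggerating compaction.

Question 2. What should she do instead?

She should seal new samples in fresh PBS with 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase. Approaching pH 3.7 over three to five hours greatly reduces distortion and improves localization data.

Question 3. How can she verify this?

She should measure the same nuclei by confocal microscopy before and after acidification, because the shrinkage estimate has little evidence behind it.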